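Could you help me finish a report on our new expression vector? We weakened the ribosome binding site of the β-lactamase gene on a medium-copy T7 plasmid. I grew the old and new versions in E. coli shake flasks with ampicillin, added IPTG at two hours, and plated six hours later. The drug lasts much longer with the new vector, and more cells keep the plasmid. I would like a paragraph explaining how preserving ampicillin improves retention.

Before writing that paragraph, repeat the comparison without ampicillin. Your edit both spares the drug and reduces the work of making β-lactamase. The whole retention gain can survive with no antibiotic present, and more ampicillin flasks would never reveal that.

1. Grow both vectors with and without ampicillin, each with and without IPTG.
2. Sample at induction, every few hours, and overnight. By morning, plasmid-free cells may dominate both cultures.
3. Divide colonies on selective agar by colonies on plain agar. The weakened marker may need 20 µg/mL plates, since 100 can kill carriers. Confirm that your plates kill the empty host.
4. Subtract old retention from new retention, separately with and without ampicillin.
5. Measure how long the drug stays inhibitory, since it may be gone for most of production.

If the gain shrinks or vanishes without ampicillin, selection has a role. If the gains are similar, write that the improvement is independent of selection and probably reflects lower marker burden, although that remains unproven. Report drug stability as a separate finding.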